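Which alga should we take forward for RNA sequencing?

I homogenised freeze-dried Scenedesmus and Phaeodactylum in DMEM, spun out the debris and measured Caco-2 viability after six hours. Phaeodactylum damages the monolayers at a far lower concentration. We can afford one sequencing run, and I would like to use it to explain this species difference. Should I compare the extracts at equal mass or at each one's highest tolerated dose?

Wash both powders before breaking the cells, then see whether there is still a difference to sequence. Drying leaves cultivation residues on the biomass, and these dissolve into your lysate, where spinning cannot remove them. Washable material can shift tolerance by orders of magnitude, unequally between powders, so your apparent species effect could disappear.

Gently mix each powder into DMEM at 10% w/v, pellet at the lowest effective speed and save the liquid. Do this twice. Return to the original volume, bead-homogenise at 4°C and clear at 200 × g for 10 minutes. Titrate alongside your old extracts from 1% to 0.0001% for six hours.

Test the saved liquids at matching powder-equivalent doses, washing again if the second remains toxic. Compare their protein and pigment with the extracts to check that you have not simply emptied leaky cells. Salts are suspected but unproven, so a toxic wash could also contain algal compounds.

If the gap persists, sequence at an equal dose that both washed extracts allow, such as half the lower limit.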